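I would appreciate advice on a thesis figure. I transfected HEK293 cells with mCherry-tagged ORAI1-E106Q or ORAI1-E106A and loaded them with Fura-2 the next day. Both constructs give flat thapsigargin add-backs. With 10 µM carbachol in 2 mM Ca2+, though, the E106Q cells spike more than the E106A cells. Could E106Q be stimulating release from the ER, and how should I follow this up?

Most people would start by examining IP3 receptors, reasoning that two flat add-backs mean equally complete block. But both traces may simply lie below Fura-2's detection limit, where small differences in influx could still govern store refilling. E106Q is the weaker inhibitor of HEK293 oscillations, although it largely stops them in HSG salivary cells.

Test entry first. Repeat the carbachol recording with vector, both mutants and ORAI triple knockouts on the same day, matching mCherry brightness between mutants. Vector cells in 5 µM Gd3+ can replace the knockouts. This zero-entry group is the essential addition, and it should stop after a few spikes at most.

Then apply 5 µM Gd3+ to each mutant. Finish separate, Gd3+-free runs with thapsigargin to relate spiking to maximal entry. Plot oscillating, plateau and nonresponding fractions per coverslip, with frequency among oscillators.

If Gd3+ reduces both mutants to the zero reference, unequal residual entry probably explains your figure. Present that as an inference, since you will not have measured the influx directly.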